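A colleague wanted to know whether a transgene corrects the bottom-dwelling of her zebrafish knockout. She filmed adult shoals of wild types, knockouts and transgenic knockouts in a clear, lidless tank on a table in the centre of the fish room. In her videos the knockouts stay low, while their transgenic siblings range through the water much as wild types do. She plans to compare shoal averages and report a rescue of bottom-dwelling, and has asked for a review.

When a mutant looks normal in a depth assay, it is worth checking where the tank stood. A covered recording chamber can remove a strong bottom preference, possibly by sheltering the fish, while leaving wild types unchanged. Here the tank was open to the room, and the knockouts without the transgene stayed low in that very position. There was no enclosure to mimic a rescue, so her planned comparison is the right one.

She should finish it as follows.

1. Confirm from the records that all three groups had the same water depth, lighting and handling, and that their sessions were interleaved.
2. Use the same window from every video, such as the ten minutes that follow five minutes of acclimatisation. Hide the genotype labels from whoever does the scoring.
3. Count the fish in the top, middle and bottom thirds at regular intervals. Average the proportions within each shoal, because fish swimming together are not independent replicates.
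4. Estimate the knockout mean minus the wild-type mean for the bottom third, with a confidence interval. This gives the size of the defect.
5. Estimate the transgenic knockout mean minus the knockout mean. An interval lying wholly below zero supports rescue.
6. Compare the transgenic knockouts with wild types in all three zones. Call the rescue complete only if the intervals exclude a biologically meaningful remaining difference. If they are too wide, use the variance between shoals to plan a larger repeat.
7. Describe the position of the tank and its lighting in the methods.

Her claim concerns the correction of a known behaviour under conditions that bring it out. If the intervals support it, she can report it from the recordings she already has.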